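A membrane bulge on an antibiotic-treated bacterium usually bursts within minutes. Gentle flow can pluck it off, after which it lingers, probably helping to inflate measured lifetimes. A drug delivered in that flow may get the credit.

Cultured intestinal glands can come unstuck in buffer lacking magnesium, which their anchoring proteins probably require. If they vanish during washes, the well appears to make little hormone. In each case, the assay's own liquid separates the object from its support.

**Exercise**

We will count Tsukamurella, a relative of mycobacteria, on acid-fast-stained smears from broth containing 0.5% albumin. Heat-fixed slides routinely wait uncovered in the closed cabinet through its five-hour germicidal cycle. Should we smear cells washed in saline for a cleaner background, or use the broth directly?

**Solution**

Staining likewise tests an attachment with liquid, and loose material escapes. The bacteria match the bulges and glands, and as with washed-away glands, loss would read as scarcity. Because these rinses are unavoidable, adhesion must improve.

Prefer the broth. With mycobacteria, heated albumin holds poorly, but becomes an effective glue after UV-C, which the cabinet's lamp supplies. Saline washing would remove that protein.

Dry 30–50 µL, heat at 65°C for 2 hours, and ensure at least 4 hours face up under the lamp. As the benefit is only suspected for Tsukamurella, compare both preparations in triplicate, with and without dark-paper shields. Exposed broth smears should retain the most well-stained cells.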